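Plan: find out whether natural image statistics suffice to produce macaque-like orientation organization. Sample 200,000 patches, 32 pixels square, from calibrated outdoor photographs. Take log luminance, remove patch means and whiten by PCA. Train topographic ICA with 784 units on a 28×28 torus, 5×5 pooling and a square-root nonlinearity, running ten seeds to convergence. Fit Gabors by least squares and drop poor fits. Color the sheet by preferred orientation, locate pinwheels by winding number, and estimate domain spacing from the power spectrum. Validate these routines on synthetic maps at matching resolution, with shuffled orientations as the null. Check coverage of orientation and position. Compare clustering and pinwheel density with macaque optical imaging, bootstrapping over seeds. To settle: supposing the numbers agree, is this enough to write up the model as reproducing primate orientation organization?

Agreement with macaque numbers is informative only if a map with the wrong organization would have disagreed. Measurement error is one concern, since a 28×28 sheet holds few domains and dropping poor Gabor fits leaves gaps that can disturb winding numbers. Validation at matching resolution largely answers this, provided few units are dropped. The torus forces positive and negative pinwheels to balance, but does not fix their density.

The null is a more serious concern. Shuffling destroys all smoothness, while overlapping 5×5 pools encourage neighbors to resemble each other, so beating the shuffle is almost assured. Moreover, random orientation fields with a narrow band of spatial wavelengths already give roughly three pinwheels per squared domain spacing, close to the animal value. A match could therefore owe little to natural images.

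The largest gap is that coloring by orientation discards where each unit looks. In macaque cortex, orientation domains sit within a smooth retinotopic map, and cells around a pinwheel view largely overlapping parts of the scene. Topographic ICA groups filters by correlated energy, so position, frequency and orientation compete for the same small sheet, with nothing enforcing global retinotopy. Position may shift as quickly as orientation does, or jump between patches. The coverage check could still pass, because every orientation and location can be represented without being properly arranged. Synthetic orientation maps would not expose this either.

Matching numbers would therefore very probably be insufficient, and the broad claim carries a substantial risk of misleading. Two additions are warranted before writing up. First, map the fitted Gabor centers across the sheet, checking continuity and comparing their displacement per orientation cycle, in receptive field widths, with macaque values. Second, compare the maps with phase-randomized versions having the same power spectrum, to establish whether the pinwheel agreement is generic. If retinotopy fails, the defensible reading is that this architecture, trained on natural images, produces local orientation clustering with pinwheel-like features.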